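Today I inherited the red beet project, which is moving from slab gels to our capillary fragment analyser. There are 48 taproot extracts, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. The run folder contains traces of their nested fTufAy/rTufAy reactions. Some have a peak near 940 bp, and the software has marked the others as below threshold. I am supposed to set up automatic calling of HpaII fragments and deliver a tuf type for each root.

The below-threshold traces all come from roots already known to be infected. I should read them as typing failures. The standard primers can miss around half of infected sugar beets, and red beet may fare worse, though evidence there is thin. Lowering the threshold cannot reveal a product that never formed.

Before re-extracting anything, I will put the original DNA behind each flat or tiny peak through fusAF1/tufBR1, followed by semi-nested fusAF2/tufBR1. A gradient on a known positive will give me annealing temperatures. Why the usual primers fail is unsettled, so I will log how many roots each system types.

My calling rules also need a second enzyme, since HpaII would put tuf-d in the tuf-b bin however precisely I size the fragments. Each product gets one HpaII tube at 37°C and one TaiI tube at 65°C. The amplicon lengths differ, so I will build separate bins for each primer system from tuf-a, tuf-b and tuf-d references and confirm representative calls by sequencing. Roots failing both systems stay in my table as partial genotypes.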